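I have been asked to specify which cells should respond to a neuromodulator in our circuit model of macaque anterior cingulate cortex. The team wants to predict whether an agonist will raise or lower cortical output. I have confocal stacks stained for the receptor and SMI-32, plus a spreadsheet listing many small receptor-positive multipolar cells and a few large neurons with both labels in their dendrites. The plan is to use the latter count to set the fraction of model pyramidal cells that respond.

Such overlap arises wherever the receptor shares a dendrite with nonphosphorylated neurofilament, including in large multipolar neurons that are probably interneurons. Those could be all my double-labeled cells, and modeling them as excitatory could reverse our prediction. I will trace each one, looking for a pyramidal soma and a dominant dendrite toward the pia, and request neurogranin double staining with the same receptor protocol. Until both support it, I won't enter even "putatively pyramidal." Evidence on these exceptions is thin, so meanwhile I will run the model both ways.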